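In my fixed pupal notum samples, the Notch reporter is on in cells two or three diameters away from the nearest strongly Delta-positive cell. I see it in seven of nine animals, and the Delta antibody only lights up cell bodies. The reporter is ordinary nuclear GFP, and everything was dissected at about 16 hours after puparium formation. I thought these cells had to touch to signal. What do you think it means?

They probably do touch. Bristle precursors in the notum extend thin basal protrusions at about this stage, and these can carry Delta signalling across a few cell diameters. They survive routine fixation poorly and carry little Delta, so staining confined to cell bodies doesn't exclude them.

The main alternative is that GFP is reporting an earlier contact. It persists for many hours, so a cell could have been activated by a neighbour that has since moved or turned Delta down. An adjacent cell with weak Delta, or Serrate, could also be supplying ligand now.

I'd first image live pupae at 14–18 hours, with neur-GAL4 driving a red membrane marker or Lifeact alongside your reporter. Remove the case over the notum, bring it against a coverslip with a little halocarbon oil, and take 0.5 µm steps down through the basal surface every minute or two. Project the basal slices separately so the bright cell bodies don't swamp them.

If protrusions reach the distant positive cells, contact is plausible. Then check whether signalling is current with a destabilized reporter or E(spl) in situ hybridization. GFP without transcripts favours persistence, while transcripts beyond protrusion reach suggest another ligand source.

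To look for Delta on the protrusions, try fixing for 20 minutes in 4% formaldehyde in cytoskeleton-stabilizing PEM buffer (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8). It may not preserve them in the notum, so check against your live images.

Seven of nine is reasonably consistent. Check staging in the other two, and collect white prepupae at 25°C next time, since the pattern changes quickly.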